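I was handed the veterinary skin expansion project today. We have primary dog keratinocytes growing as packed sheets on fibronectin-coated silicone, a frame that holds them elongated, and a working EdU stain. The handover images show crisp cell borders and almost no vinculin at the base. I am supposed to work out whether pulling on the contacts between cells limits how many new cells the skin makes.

I can't trust elongated versus resting counts alone. Even with those bare undersides, pulling could activate focal adhesion kinase (FAK), boosting division enough to hide junctional restraint. I'll inhibit FAK in both sets, starting two hours beforehand and continuing throughout, with vehicle pairs alongside. If the elongated-to-resting EdU ratio drops below one only with inhibitor, I'll ask whether α-catenin knockdown erases that drop relative to control knockdown, both still inhibited. Other groups' findings vary, so I need to see for myself that elongation raises phospho-FAK here and my dose blocks it.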